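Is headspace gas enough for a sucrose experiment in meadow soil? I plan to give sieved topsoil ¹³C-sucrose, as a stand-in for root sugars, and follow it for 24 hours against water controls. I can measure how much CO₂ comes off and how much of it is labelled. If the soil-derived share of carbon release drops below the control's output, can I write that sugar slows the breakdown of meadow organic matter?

Not from that alone. In spruce organic soil, heavy glucose additions depress native respiration for the first day while gross nitrogen mineralisation climbs severalfold. Sucrose in meadow soil may split the two fluxes in the same way, so run a pilot before buying nitrogen analyses for everything.

Use triplicates of water, your realistic dose and a high dose. Give every jar equal liquid and equal ¹⁵NH₄Cl, for instance 3.2 mg N per kg. Alongside the gas jars, keep sets to extract with 1 M KCl at 0, 4 and 24 hours. Measure ammonium-N (M) and its ¹⁵N atom% excess (E), making sure enough ammonium remains to analyse. Over time t:

Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Subtract the control from this rate, and do likewise for your soil-derived CO₂. If both move together at your working dose, carry on with gas as the main assay. If they move apart, keep the ¹⁵N jars, present both responses, and leave "slows breakdown" out of your conclusion.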